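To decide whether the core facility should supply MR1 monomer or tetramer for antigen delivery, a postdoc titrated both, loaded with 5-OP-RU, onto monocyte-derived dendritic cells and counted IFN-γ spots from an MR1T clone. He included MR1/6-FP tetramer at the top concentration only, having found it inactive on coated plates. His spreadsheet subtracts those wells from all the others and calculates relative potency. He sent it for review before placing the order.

Spots in this assay arise after dendritic cells take up soluble MR1, whose cargo they can load onto their own molecules. Coated plates skip that handling, and a 6-FP tetramer that is inactive there can stimulate at high doses in coculture. His blank therefore sits exactly where it is least trustworthy. Subtracting it could erase real low-dose responses and distort the purchasing comparison.

He should repeat the titrations with 6-FP controls matched for format and dose, starting well below 0.1 pM. Background should come from both cell types without reagent. Each control needs its own plot, with any departure from background reported and specificity claims restricted to lower doses. The upturn has no established cause and is known for only one clone, so he must look for it directly.

He can then multiply tetramer concentrations by four, assuming full occupancy, and fit raw counts to bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope. An extra sum-of-squares F-test on the half-maximal doses will show whether potency per ligand differs.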